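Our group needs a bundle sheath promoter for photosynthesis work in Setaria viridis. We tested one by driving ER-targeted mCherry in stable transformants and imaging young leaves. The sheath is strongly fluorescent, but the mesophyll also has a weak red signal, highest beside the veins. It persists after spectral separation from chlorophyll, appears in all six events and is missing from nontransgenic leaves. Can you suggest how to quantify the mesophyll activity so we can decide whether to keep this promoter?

The mesophyll fluorescence may have been made in the sheath. Despite its targeting signals, this reporter can yield some free mCherry, possibly through incomplete ER entry or translation starting after the signal peptide. The free protein is only about 27 kDa, and abundant plasmodesmata join these two cell types. Your six events share the construct, and your other checks address autofluorescence, so a simple mesophyll-to-sheath ratio could condemn a good promoter.

Start with the subcellular pattern, which matters most. Find mesophyll nuclei and take thin confocal slices through them at high magnification. Adjust exposure for the mesophyll and let the sheath saturate. The nucleus is especially useful because vacuoles and chloroplasts squeeze the cytoplasm into strands that can resemble ER.

Next, score sheath and mesophyll separately. Protein in the ER gives a mesh and a bright rim around a dark nuclear interior. Unconfined protein occupies the nuclear interior and the cytoplasm. A wash of light that runs across walls is probably optical spillover from the vein.

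Then compare unsaturated intensities with distance from the sheath. Nuclear and cytoplasmic signal that drops away from ER-labeled sheath cells argues for movement. A drop alone would also fit graded transcription.

Credit the promoter only with cells showing clear ER signal, allowing for carryover through division in young tissue. Record mesophyll with only free signal as probably importing the reporter, while noting that low expression has not been excluded.

Last, put ER-targeted YFP or a bulky tandem fluorophore behind the same promoter and confirm comparable detection sensitivity. If the mesophyll goes dark, the earlier signal was probably an artifact and the promoter remains a good candidate. RNA in situ hybridization can test this independently. Do make one of these checks, because the evidence comes from Arabidopsis roots and provides no percentage that you could subtract in leaves.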